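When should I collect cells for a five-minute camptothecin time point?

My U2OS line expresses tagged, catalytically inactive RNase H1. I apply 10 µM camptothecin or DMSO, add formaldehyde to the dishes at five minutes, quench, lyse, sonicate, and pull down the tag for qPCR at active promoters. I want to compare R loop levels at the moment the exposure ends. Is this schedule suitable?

A result obtained by reflexively adding a drug washout would describe the wrong moment, since hybrids can rise or decay while cells recover. Your schedule is suitable as written.

A recovery period is useful when camptothecin-treated cells go into SDS unfixed for DRIP. There, detergent inactivates Top1 while the DNA is still cleaved, and the open nicks seem to let hybrids escape during extraction. About 15 minutes without drug gives the enzyme time to seal them first.

You, however, add formaldehyde before any lysis. That crosslinks the inactive RNase H1 to the chromatin where it was bound, and your antibody retrieves the protein. The measurement therefore does not depend on bare hybrids staying paired through a DNA purification.

Go ahead and fix at five minutes, keeping fixation and quenching times equal across dishes. Calculate percent input for each promoter, check background with your usual negative region and control pull-down, and divide the camptothecin value by the DMSO value. Report that ratio as the change in R-ChIP signal at the end of exposure.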